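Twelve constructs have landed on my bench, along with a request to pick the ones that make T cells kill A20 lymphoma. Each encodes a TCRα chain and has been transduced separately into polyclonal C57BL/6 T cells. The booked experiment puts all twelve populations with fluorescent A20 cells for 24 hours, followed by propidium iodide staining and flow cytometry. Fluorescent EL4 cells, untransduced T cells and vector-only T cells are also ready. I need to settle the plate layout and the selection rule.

My first question is whether a good chain could be dropped before anyone measures its killing. That happens when proliferation against tumor cells is the entry test, since T cells can kill a target without measurably dividing in response. In that design I would also stimulate with splenocytes of the tumor's MHC haplotype and advance chains that passed either test.

Here, though, all twelve go straight into an assay of target death. There is no proliferation filter, and therefore nothing for a splenocyte plate to rescue. I'll run the experiment as booked.

1. I'll check viability and transduction in each population, so that I don't mistake a poor preparation for an inactive chain.
2. I'll plate T cells with untreated fluorescent A20 at 2:1 in triplicate. Matching wells will get EL4, which is syngeneic to the responders and will reveal indiscriminate killing.
3. Both tumors will also be plated with untransduced cells, with vector-only cells, and alone. These wells give me background killing and spontaneous death.
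4. After 24 hours I'll add propidium iodide and acquire every well with the same settings. The target gate needs to include dying cells, whose scatter changes.
5. For each well, I'll calculate the dead fraction as propidium iodide-positive fluorescent targets divided by all fluorescent targets.
6. I'll repeat the experiment with independent transductions and compare the groups by ANOVA with Tukey's correction.
7. I'll select chains that kill significantly more A20 than both T cell controls while leaving EL4 death at background.

My report will give the dead fractions for both tumors for all twelve chains. Provided the preparations and controls are sound, I can read a negative at face value: that chain conferred no detectable killing at this ratio and time.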